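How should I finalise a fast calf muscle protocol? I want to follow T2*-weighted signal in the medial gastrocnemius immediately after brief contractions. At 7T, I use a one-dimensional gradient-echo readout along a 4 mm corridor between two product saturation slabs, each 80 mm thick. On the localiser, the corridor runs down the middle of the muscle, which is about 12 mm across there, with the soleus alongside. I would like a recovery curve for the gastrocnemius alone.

First find out whether you are also recording the soleus. Slabs that thick suppress tissue incompletely well inside their displayed boundaries, and your readout adds all the leftover signal to the curve. The true corridor could be several times its drawn width.

Make it visible by enabling phase encoding at your experimental timing. Take one image without saturation, then a series with the gap decreasing from +4 mm. Put each slab centre (80 + gap)/2 mm from the midline of the corridor. A positive gap suffices on some systems, while others need a negative one, meaning overlap. Continue that far only while the middle retains usable signal, because closing the gap darkens it too.

For each image, average about ten transverse profiles. Note the half-maximum width, the remaining central signal, and the proportion of signal outside both that width and your planned corridor. Use the tightest setting with adequate temporal SNR, and check centring and fat at each visit.

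In the head, about 6–9 mm is realistic, but verify this in the leg. A true 4 mm would need custom sharp, thin bands inside thick ones.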